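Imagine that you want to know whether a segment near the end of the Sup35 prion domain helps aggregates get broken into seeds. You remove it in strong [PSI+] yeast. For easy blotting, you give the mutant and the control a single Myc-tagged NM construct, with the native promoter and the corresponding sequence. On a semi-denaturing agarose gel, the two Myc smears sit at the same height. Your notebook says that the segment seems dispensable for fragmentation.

Those smears arise because tagged NM enters aggregates in the living cell, where it can also change how they behave. Such a fragment can cancel a mutant's size increase, even with all the care you took over copy number, promoter and sequence. Perhaps it attracts chaperones more readily, but that is unproven. Repeating the gel would only repeat the problem.

So what do you do? First, compare strains that have no fragment, at equal Sup35 levels, and blot for Sup35 itself. Your claim rests on that gel. Should you need Myc later, place it between M and C in full-length protein of the matching allele, and check side by side that any shift keeps its direction and approximate size.

If the shift is slight or missing, treat the fragment-free cells with 3 mM guanidine hydrochloride for about 12 hours, stopping short of curing. Wash, and count seeds as they recover. With conversion unchanged, slower recovery, larger aggregates and more soluble Sup35 indicate poor fragmentation.

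Fragments don't mislead for every mutant. For now, though, your notebook should say, "No detectable difference with NM-Myc present."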